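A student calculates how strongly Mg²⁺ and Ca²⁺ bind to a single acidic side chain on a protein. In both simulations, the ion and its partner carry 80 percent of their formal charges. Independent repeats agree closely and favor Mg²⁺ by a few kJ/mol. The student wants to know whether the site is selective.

Calcium keeps more of its charge than magnesium when oxygen coordinates it, so equal scaling can underbind calcium.

**Does agreement between repeats establish selectivity?** No. Every repeat shares the same possible bias of about 3 kJ/mol.

**What should the student do?** Tune each system until acetate's standard binding free energy matches experiment, starting from 0.80 for Mg²⁺ and 0.85 for Ca²⁺. The latter has limited support, so this check matters.

**When is the site selective?** It is selective when protein runs with the tuned factors show a preference clearly beyond acetate's.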